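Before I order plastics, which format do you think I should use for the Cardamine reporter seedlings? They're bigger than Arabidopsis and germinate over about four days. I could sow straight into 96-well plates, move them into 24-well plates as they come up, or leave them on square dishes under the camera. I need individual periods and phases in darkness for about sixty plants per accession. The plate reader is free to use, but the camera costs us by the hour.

I'd use white, opaque 24-well plates in the free reader. The seedlings get room, and transferring them after germination avoids empty wells and lets you match ages. Allow three plates per accession, giving sixty plants plus controls and spares.

Sow about twice what you need and use roughly 1 ml of agar medium per well, with 2–3% sucrose to sustain rhythms in darkness. Keep everything on one light/dark schedule, record germination dates and add luciferin the day before recording. Match days in the wells too, since extra light/dark cycles in 96-well plates can weaken and delay Arabidopsis rhythms in darkness. That may not hold for Cardamine in larger wells, so try both early and last-day transfers.

Before ordering in bulk, trial one plate and confirm the reader takes that format, since without a stacker each plate occupies it for about five days. Choose 96-well plates if capacity is limiting and young transplants fit. Square dishes are worth the camera fee if transfer harms the seedlings.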